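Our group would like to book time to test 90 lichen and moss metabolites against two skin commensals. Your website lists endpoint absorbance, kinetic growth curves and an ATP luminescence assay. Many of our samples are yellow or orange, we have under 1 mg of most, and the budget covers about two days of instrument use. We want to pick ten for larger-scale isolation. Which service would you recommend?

I'd book endpoint absorbance. Yellow and orange compounds usually absorb little at 600 nm, and the plates incubate off the reader, so two days of instrument time will comfortably cover a screen and a confirmation round.

I would run it this way:

- Dissolve the samples at 5 mg/mL in DMSO. Just 0.2 mg gives 40 µL, enough for both rounds.
- Screen at 50 and 10 µg/mL in duplicate against both organisms, using 100 µL per well, 1% DMSO and about 5 × 10⁵ CFU/mL. This takes about ten 96-well plates and 24 µg of each sample, plus pipetting losses.
- Include solvent, sterile medium and reference antibiotic controls on every plate.
- Read at 600 nm immediately and after 18 to 24 hours, then subtract the starting values. Add cell-free sample blanks too, because lichen metabolites can precipitate overnight.
- Retest the best 15 to 20 in twofold dilution series from fresh cultures, and spot doubtful wells onto agar.

Choose your ten on confirmed potency, chemical variety and how much source material you can collect. Check the hits by LC-MS if possible, so you don't isolate a familiar active such as usnic acid several times over.

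Kinetic curves are better for distinguishing delayed growth from sustained inhibition, but one plate occupies the reader overnight, so save them for the finalists if time remains. ATP luminescence is better if your organisms clump or barely cloud the broth. However, the reagent costs more, and your pigments may absorb the emitted light or inhibit luciferase, so you would need to check each sample against a known ATP spike.

Ask for the time as short sessions a week or so apart, and check beforehand that both strains grow well in your medium with 1% DMSO. Tell us the species when booking, since Cutibacterium acnes, for example, needs anaerobic incubation for 48 to 72 hours.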